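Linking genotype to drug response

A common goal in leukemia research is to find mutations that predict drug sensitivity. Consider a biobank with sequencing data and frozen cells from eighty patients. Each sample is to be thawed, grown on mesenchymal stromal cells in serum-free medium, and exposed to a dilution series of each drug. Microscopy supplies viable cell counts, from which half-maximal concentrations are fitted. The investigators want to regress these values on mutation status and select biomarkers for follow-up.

Image-based counts are trustworthy only while the stromal layer stays flat and its cells separable. Leukemia cells introduced in fresh medium can make it peel into mixed clumps. Curves may still be fitted, but regressing their unreliable potencies on genotype can hide real associations or suggest false ones.

The biomarker analysis therefore starts at plating. Grow separate stromal dishes to about 70% confluence, rinse with PBS, and leave them in serum-free screening medium for three days. On thawing day, centrifuge this conditioned medium and promptly suspend the patient cells in the undiluted supernatant. Gently add one volume to two volumes already covering stroma seeded the previous day in fresh screening medium. Dose at 24 hours and image 72 hours afterward.

Treat every sample alike. Check cocultures for holes, clumps and low vehicle stromal counts, and repeat strongly detached screens before running the regression. Conditioning appears to reduce detachment without shifting drug responses, but evidence is sparse. Confirm with several samples in both media that intact layers yield matching potencies.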